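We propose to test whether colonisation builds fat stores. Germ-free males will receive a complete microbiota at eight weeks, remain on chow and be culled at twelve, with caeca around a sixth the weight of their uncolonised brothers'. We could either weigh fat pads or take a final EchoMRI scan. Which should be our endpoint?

Review. The scan assigns a composite signal to one substance. Such totals run high whenever something else contributes. Chemists likewise overestimate hydrogen bonding from a fading infrared band when oxidation also fades it.

Here the extra contributor is the enlarged germ-free caecum, whose contents EchoMRI variably counts as fat. Your uncolonised mice would look too fat, even in absolute grams, so a real gain after colonisation could vanish.

Choose the pads. Correcting body weight cannot repair the fat reading, and rescanning after caecum removal raises readings in conventional mice. Have one colleague remove and weigh the caecum, which betrays the group. Another, blinded, should dissect interscapular brown, inguinal and visceral fat along fixed boundaries. Compare each in grams, adjusting for body mass minus full caecum.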